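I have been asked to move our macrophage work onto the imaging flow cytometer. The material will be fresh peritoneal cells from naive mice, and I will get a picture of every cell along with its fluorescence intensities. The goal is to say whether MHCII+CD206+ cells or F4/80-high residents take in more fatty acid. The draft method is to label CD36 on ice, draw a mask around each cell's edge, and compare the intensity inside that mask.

A sharper picture of the membrane still only tells me about surface CD36, and I know that runs opposite to uptake in these two subsets. Residents display more of it, while MHCII+CD206+ cells accumulate more BODIPY C16 ex vivo. Changing instruments won't alter that. The MHCII+ cells might keep CD36 inside, but I don't need to settle the cause to do this job.

What I need to image is the fatty acid. I'll wash a million cells in warm RPMI and incubate them in 200 µl RPMI, 0.5 mM BSA and 5 µM BODIPY C16 for 20 minutes at 37 °C. After two washes in cold PBS containing 2% FBS and 2 mM BSA, I'll add the viability dye and subset antibodies and acquire at once.

The mask should cover the whole cell. I also need an aliquot without BODIPY from every mouse, because each subset has its own autofluorescence to subtract. I'll pair the subsets by animal and rank them on corrected whole-cell BODIPY intensity.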